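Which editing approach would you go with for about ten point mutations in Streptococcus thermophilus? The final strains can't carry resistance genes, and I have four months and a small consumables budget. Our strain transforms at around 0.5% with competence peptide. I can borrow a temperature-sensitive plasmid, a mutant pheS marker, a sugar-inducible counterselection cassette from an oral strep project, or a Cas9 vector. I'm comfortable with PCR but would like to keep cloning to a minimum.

I'd transform with unmarked PCR fragments and find the mutants by pooled PCR. At 0.5%, you can reasonably screen without selection, which means no cloning, nothing to remove, and about one to two weeks per round, with several mutations running in parallel.

Make each donor by overlap PCR, with the mutation in the middle and 1.5 to 2 kb on either side. Where acceptable, add two or three adjacent silent changes so that an allele-specific primer discriminates cleanly. Use the conditions that gave you 0.5%, typically chemically defined medium with lactose and about 1 µM peptide, and add 1 to 2 µg/ml DNA. Allow about three hours for uptake and segregation, then vortex hard to break up chains.

Grow 48 wells seeded with about 25 colony-forming units each, and test them by PCR. At 0.5% you'd expect five or six positive wells. Plate one or two, screen about 96 colonies in pools of eight, then restreak and sequence the hits. Put the second screening primer outside the donor fragment so leftover DNA doesn't give false positives, and always include a wild-type control.

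Pilot two mutations in the first three weeks, because mismatch repair can push some substitutions well below the frequency you measured with a marker. If a site gives nothing in a couple of thousand cells, or falls below about 0.1%, use pheS. Insert it with a resistance marker by overlap PCR, then replace both with the same mutant fragment, selecting on roughly 10 to 20 mM 4-chlorophenylalanine. Confirm that this kills the intermediate and spares the parent first. That route is also better if you can't add silent changes and the allele-specific PCR is unreliable.

Cas9 is worth its spacer cloning and plasmid curing for a stubborn site in an essential gene, provided the edit destroys the target or PAM. I'd skip the slower temperature-sensitive plasmid, and the sugar cassette too, since S. thermophilus uses few sugars and may not take up the inducer. Such cassettes can also fail outright between closely related streptococci, depending on the exact repressor allele, so you'd first have to sequence it and test killing in your strain at the target locus.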